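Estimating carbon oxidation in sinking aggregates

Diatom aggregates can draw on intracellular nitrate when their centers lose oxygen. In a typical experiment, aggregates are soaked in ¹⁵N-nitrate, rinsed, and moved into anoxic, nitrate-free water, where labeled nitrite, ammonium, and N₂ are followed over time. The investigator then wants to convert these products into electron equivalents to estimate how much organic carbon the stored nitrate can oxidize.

A hasty conversion can understate carbon oxidation two- to threefold. Nitrate already in the cells accepts electrons just as the tracer does, but its products carry no added label. Prior starvation does not guarantee its removal.

Extract replicate aggregates as incubation begins and measure f, their ¹⁵N-nitrate divided by total nitrate. Assuming f remains unchanged, divide each product's excess ¹⁵N by it. Then count two electrons per nitrogen atom for nitrite, five for N₂, and eight for ammonium. Divide the sum by four to obtain the carbon oxidized, taking carbohydrate as the substrate.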